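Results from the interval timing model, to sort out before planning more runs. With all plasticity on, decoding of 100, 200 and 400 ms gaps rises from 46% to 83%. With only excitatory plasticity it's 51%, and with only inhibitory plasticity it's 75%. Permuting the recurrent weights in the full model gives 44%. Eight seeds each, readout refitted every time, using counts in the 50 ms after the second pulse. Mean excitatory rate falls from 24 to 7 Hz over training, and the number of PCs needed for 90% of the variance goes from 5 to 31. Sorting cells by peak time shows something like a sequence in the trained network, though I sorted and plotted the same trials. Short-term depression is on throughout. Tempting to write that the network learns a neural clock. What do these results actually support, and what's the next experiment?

These results support improved interval decoding, driven mostly by inhibitory plasticity, but I can't claim a learned clock. Inhibitory plasticity alone gives 29 of the 37 points. My best guess is that it lowers rates and decorrelates activity, letting the second pulse read out a trace already held in short-term depression. The extra PCs could just be independent noise, and sorting and plotting the same trials makes sequences out of noise. Permutation can leave strongly driven cells under-inhibited, so the 44% doesn't show that the gain needs learned wiring.

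Next I'll run untrained networks with their initial random weights scaled to each connection type's trained mean, matching the excitation/inhibition balance, using the same eight seeds, frozen weights and refitted readouts. I'll check for rates near 7 Hz and similar irregularity, correlations and dimensionality, adjusting inhibition first globally and then per cell if they differ. Reaching about 75% would explain the inhibitory gain by operating regime, and about 83% would explain everything. Timing needs memory, so structure may still matter, and a trained advantage at comparable dynamics would support that. Paired differences will show whether the full model's extra eight points are reliable.

To locate the memory, I'll reset the depression variables to their baseline averages just before the second pulse, and separately reset the neuronal and conductance states while keeping depression. That is cleaner than removing depression, which changes rates. I can already sort on half the trials and plot the other half, including untrained networks.

A learned clock becomes plausible if the sequence survives that check, elapsed time decodes during the gap, and training on these intervals beats both the matched networks and training on randomly timed pulses. Otherwise I'll write that plasticity makes an existing timing signal readable.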